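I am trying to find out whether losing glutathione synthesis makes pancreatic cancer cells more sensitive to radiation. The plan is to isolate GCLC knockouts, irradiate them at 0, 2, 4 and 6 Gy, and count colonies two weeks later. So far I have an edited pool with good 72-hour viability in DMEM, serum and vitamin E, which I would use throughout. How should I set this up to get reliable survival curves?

Your curves depend on unirradiated knockouts forming colonies, and that medium is unlikely to allow it. Vitamin E guards against ferroptosis, whereas these cells mostly undergo apoptosis. Residual wild-type cells can mask this in a pool.

Derive and assay the clones in 3 mM reduced glutathione, made up fresh, together with 100 µM β-mercaptoethanol. You need both, as glutathione by itself gives a few good days and then next to no colonies. Its ethyl ester is no dependable replacement.

Validate late-appearing clones by sequence and blot. Since not every lab sees the same behaviour, pilot them without radiation at 1,000–3,000 cells per 60 mm dish, comparing your medium with the two thiols on days 10 and 17.

Then calculate surviving fraction as colonies divided by the product of cells seeded and that line's own 0 Gy plating efficiency, since knockouts plate less well. Treat parental cells identically, because thiols can alter radiation responses. Intracellular glutathione should stay depleted in this medium, but measure it before interpreting the curves.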